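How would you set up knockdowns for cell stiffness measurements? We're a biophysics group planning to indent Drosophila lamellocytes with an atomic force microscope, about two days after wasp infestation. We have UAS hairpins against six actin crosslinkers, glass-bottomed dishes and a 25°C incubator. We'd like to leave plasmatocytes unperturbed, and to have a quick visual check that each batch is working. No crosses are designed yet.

Best answer: You want to remove structural proteins from a cell that has only just formed. Stopping translation does nothing to a structure's existing parts, so depletion is probably better when it starts in the precursor and continues afterwards.

The tempting marker lines, atilla-Gal4 and msnF9-Gal4, wait until differentiation. Surviving crosslinkers could keep the cells stiff, and you would underestimate their contribution. Hemese-Gal4 won't suit you either, because it also acts in plasmatocytes.

Cross your hairpins to Tep4-Gal4, ideally carrying UAS-Lifeact-GFP. Its progenitor label hides the useful fact that it is also on in lamellocytes, more strongly than atilla-Gal4, and removes protein there while sparing plasmatocytes. Efficiency for your crosslinkers is unknown, so check by staining where possible.

For the visual check, run frl, Rac2 or Cdc42 RNAi beside luciferase RNAi. Let cells spread for an hour on 0.5 mg/ml concanavalin A, and look for star-shaped lamellocytes. Skip WAVE and Arp2/3, since those knockdowns leave lamellocytes looking normal even in a good batch.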